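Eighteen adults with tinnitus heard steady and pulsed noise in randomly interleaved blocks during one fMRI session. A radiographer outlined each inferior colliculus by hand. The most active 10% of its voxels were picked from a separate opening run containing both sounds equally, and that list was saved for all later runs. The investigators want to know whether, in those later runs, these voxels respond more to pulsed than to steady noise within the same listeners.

Begin with how an amplitude arises. The regression assigns each voxel a coefficient for each sound and a baseline signal. For a voxel set S, the measured response is A = 100 × mean coefficient over S / mean baseline over S.

A therefore depends on S. This causes trouble when patients are compared with controls, because different people supply different sets, and the outlining method may shift one group more than the other. Such a claim needs checking with both hand-drawn and template outlines. Trouble also arises if S is chosen afresh for each sound, since the comparison may then involve different tissue and favorably selected noise.

Here each listener supplies one saved set, chosen from separate data, and the question concerns those very voxels. There is no second group for the outline to treat differently. Both sounds are measured in identical tissue, and the noise that influenced selection is not reused. The ordinary paired analysis follows.

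1. Fit the usual model to the later runs, with a regressor for each sound and the normal motion and drift terms.
2. For listener i, average the pulsed coefficients over the saved voxels to obtain P(i). Average the steady coefficients to obtain Q(i), and the baseline to obtain B(i).
3. Convert to percent signal change and subtract. Because the denominator is shared, d(i) = 100 × [P(i) − Q(i)] / B(i).
4. Calculate the mean m and sample standard deviation s of the 18 differences, and plot them to check for gross outliers.
5. Listeners are independent, so the standard error is s / √18. Then t = m / (s / √18), with 17 degrees of freedom.
6. Report m with its 95% confidence interval, m ± 2.11 × s / √18.

An interval wholly above zero supports a stronger response to pulsed noise in the selected voxels. The existing outlines are sufficient for that conclusion.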